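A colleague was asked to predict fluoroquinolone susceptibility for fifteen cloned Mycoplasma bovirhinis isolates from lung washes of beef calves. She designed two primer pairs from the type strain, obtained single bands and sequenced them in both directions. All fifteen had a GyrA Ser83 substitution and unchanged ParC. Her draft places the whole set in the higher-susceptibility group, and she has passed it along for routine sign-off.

The draft should wait for a third reaction. Field isolates commonly have parC′ alongside parC, and type-strain primers miss this divergent copy without any sign of failure. She should retrieve it from field-isolate genomes, design specific primers for a 450–550 bp product spanning codons 67–87 (Escherichia coli numbering), and test all fifteen. Given their GyrA changes, any isolate whose ParC′ sequence shows a Ser80 substitution moves to predicted low susceptibility. Because that relationship is only an association, she should measure minimum inhibitory concentrations for a few isolates from each resulting group.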